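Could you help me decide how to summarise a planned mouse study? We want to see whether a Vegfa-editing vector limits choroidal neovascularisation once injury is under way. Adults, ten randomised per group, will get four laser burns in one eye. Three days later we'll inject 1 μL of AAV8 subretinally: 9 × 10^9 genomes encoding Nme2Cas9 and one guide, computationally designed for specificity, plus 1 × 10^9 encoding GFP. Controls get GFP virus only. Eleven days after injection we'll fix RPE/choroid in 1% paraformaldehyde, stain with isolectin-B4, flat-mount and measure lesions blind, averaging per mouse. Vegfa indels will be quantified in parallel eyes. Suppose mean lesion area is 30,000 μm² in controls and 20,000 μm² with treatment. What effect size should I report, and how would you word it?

Both of your groups receive the burns, a subretinal bleb, AAV8 and the same processing, so injection injury, spontaneous lesion regression and tissue shrinkage should largely cancel.

What doesn't cancel is Cas9 and guide expression, plus a tenfold difference in vector load if controls receive only 1 × 10^9 genomes. To explain your result, those would have to shrink lesions by a third independently of Vegfa. Vector can stress the RPE, but 10^10 genomes is within the commonly used range, exposure is short, and added inflammation would more often encourage neovascularisation. Reduced VEGF-A is the likelier explanation. State the control dose, and use a dose-matched non-targeting guide if you want to attribute the effect strictly to editing.

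Timing also deserves a thought. Lesions grow mostly during the first week after laser, while AAV8 expression and editing take days to build. Eleven days is nevertheless enough for some editing, which your parallel eyes will check, and VEGF-A also supports immature vessels after they form. The delay would tend to limit the benefit and would not create a false difference. A single endpoint simply cannot separate slower growth from faster regression.

I would report a 33% reduction, or 10,000 μm² in absolute terms, with a confidence interval calculated from the mouse averages. You could write: "Subretinal delivery of the Vegfa-targeting AAV8-Nme2Cas9 vector three days after laser injury reduced mean isolectin-B4-positive lesion area at day 14 by 33% compared with GFP-only vector (20,000 versus 30,000 μm²; difference 10,000 μm², 95% CI [lower to upper]; ten mice per group)." Give the indel frequency from the parallel eyes alongside it.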